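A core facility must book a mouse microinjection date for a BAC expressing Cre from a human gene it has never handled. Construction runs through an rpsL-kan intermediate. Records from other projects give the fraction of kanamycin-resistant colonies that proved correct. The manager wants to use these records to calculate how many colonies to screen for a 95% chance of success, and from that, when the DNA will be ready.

A usable colony must pass two hurdles. Let r be the probability of correct recombination and s the probability that the resulting BAC stays intact during growth. For n independent colonies,

P(at least one usable clone) = 1 − (1 − rs)^n.

Reaching 95% requires n ≥ ln(0.05)/ln(1 − rs).

Borrowing the historical rate assumes that s carries over. But s can depend on both locus and cassette orientation, because the cassette is present while E. coli copies the intermediate. Its independent promoter and later removal do not guarantee stability. As s approaches zero, the required n grows without limit.

Human transthyretin behaves this way with a same-direction cassette, so the reverse is used there. One locus cannot supply s for another.

With both orientations, the probability becomes

1 − (1 − r₁s₁)^n₁ × (1 − r₂s₂)^n₂,

which can stay high even when one s is zero.

Therefore, build both by exchanging the primers' cassette-binding segments, and divide the screening between them. Check junctions, retransform and regrow. Schedule the Cre exchange and injection only once an intermediate retains its digest and streptomycin sensitivity.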